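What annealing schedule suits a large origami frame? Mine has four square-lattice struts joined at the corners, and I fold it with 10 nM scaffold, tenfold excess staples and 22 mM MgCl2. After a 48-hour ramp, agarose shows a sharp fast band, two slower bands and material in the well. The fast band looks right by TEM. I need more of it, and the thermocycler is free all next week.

You probably need only an afternoon's anneal. Good monomers alongside slower bands suggest that folding succeeds and the frames then associate while warm. Even elaborate multilayer objects can fold in 1–4 hours.

To find where yours folds, put the usual mixture in a temperature-controlled fluorometer with excitation and emission both near 350 nm. Denature, then lower the temperature one degree at a time, watching each step for half an hour. Ignore early spikes from bubbles. Large sustained increases in scattering mark the folding window. Allow 10–30 minutes for steps that level off quickly and about an hour for those that keep climbing.

Your new schedule is 15 minutes at 67 °C, those holds, and a fast drop to 4 °C.

Without an instrument, try 65 to 58 °C at 30 minutes per degree as the middle section. That suits similar strut designs but misses any that fold lower.

This rests on limited, qualitative evidence, so compare old and new preparations on one gel and image the leading band again.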